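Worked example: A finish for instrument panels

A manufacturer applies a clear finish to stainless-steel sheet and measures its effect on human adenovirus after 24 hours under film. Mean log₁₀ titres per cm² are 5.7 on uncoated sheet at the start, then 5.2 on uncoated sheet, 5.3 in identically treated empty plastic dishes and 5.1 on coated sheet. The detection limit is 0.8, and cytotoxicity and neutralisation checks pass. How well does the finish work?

Crediting the finish with the whole 0.6 log fall would count ordinary decay as activity. Subtract the coated titre from the incubated uncoated titre instead: 5.2 − 5.1 = 0.1 log.

This comparison can hide a working coating when bare metal itself removes several logs, as wet steel filter can with coronavirus OC43. A brief drying test is then needed. Here, however, steel is within 0.1 log of plastic and far above the detection limit. The standard calculation stands, and the finish shows little or no activity under these conditions.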